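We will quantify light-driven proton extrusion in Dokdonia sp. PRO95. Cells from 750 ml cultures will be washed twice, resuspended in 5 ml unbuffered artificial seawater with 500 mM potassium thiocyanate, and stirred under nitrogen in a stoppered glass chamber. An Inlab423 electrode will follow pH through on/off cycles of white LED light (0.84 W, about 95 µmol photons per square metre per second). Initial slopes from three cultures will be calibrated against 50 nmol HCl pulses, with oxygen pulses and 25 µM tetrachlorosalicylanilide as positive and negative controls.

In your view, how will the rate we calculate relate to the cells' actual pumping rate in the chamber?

Let's start with what the electrode sees, which is protons pumped out minus protons returning. HCl pulses added to the same suspension convert pH into nanomoles, including the buffering by the cells. Nitrogen suppresses respiratory pumping, and permeant thiocyanate collapses the voltage that would otherwise drive protons straight back. Just after the light comes on there is little new pH gradient, so net export should be close to pumping.

Could the light act on the electrode itself? Silver/silver chloride elements can be photosensitive, and warming shifts the reading. But 95 µmol photons per square metre per second is only about 2 mW per square centimetre. Over a few square centimetres, that warms 5 ml by roughly 0.02 degrees per minute, and our dense suspension also shades the immersed electrode. Any artefact large enough to matter would persist with tetrachlorosalicylanilide, so a flat uncoupled trace disposes of it.

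We should also consider that this strain carries a sodium-pumping rhodopsin as well as a proton-pumping one. Sodium export could build a voltage that draws protons inward and hides some extrusion. That route needs a sustained voltage, though, which is exactly what 500 mM thiocyanate removes, so it should be minor.

Finally, we have timing. A stirred glass electrode responds in seconds, while the gradient and its back-leak should develop over roughly tens of seconds to minutes. We would lose much of the slope only if those times were similar. The acid pulses show us the response time, and the decay after light-off shows us the leak, so we can fit the early linear stretch between them.

We should therefore get a fair estimate of the actual proton-pumping rate in the chamber, probably slightly low because of lag and back-leak. It is an average over this self-shaded, anoxic, voltage-collapsed suspension, and we should report it with those conditions.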